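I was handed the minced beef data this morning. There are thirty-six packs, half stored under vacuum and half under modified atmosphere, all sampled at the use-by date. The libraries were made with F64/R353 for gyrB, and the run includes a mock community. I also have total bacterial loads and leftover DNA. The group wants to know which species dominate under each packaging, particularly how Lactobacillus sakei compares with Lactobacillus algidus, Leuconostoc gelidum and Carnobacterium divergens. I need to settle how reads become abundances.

Above all, I must add each species' parE reads to its gyrB reads. These primers pick up that paralogue in Firmicutes, and for three of my four species it should be the main product. My instinct is to keep one clean single-copy gene, but that would cost L. algidus about four fifths of its reads, Leuconostoc 60–90% and Carnobacterium 70–95%. L. sakei would lose only about 30%, and Proteobacteria nothing. I could crown L. sakei purely through my filter.

So I need references for both genes, taken from several genomes per species, cut to the amplicon and tagged with gene and species. I will search them together. I won't assume a 98% cutoff, because strains of one species may match at only 94–95% in gyrB. The distances within and between my reference species will decide it.

For each pack, abundance is then (gyrB + parE for the species) / (gyrB + parE for everything). Should I halve species that give both? No, parE-heavy species tend to come out slightly low even after summing, and halving would push them lower.

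Next I will tabulate parE / (gyrB + parE) by species across packs. A spread of ten points or so is unremarkable, but a big jump sends me looking for thin counts or wrong assignments. If anyone asks about lineages, I will separate the genes again, since one strain can contribute a variant of each.

The evidence behind this is modest, and the losses above are only arithmetic from read shares that depend on PCR conditions. I will score the mock both ways. On some leftover DNA I will run species-specific qPCR, regress log(proportion × total load) against log qPCR estimate, and look at residuals by species. Some 16S profiles should expose missing genera, excess Lactococcus, or shortfalls in Leuconostoc and Brochothrix. My report will call the abundances semiquantitative.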